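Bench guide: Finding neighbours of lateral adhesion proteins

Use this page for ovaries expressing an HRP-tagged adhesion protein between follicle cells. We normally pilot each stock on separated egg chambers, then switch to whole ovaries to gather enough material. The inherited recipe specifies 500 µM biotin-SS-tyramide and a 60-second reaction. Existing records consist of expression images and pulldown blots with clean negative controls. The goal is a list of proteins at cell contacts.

Biotin marks where radicals react, which can be matrix micrometres from HRP. Clean controls cannot distinguish this from local labelling.

1. Measure bait and biotin peak positions across the epithelium. Include an apical bait, whose distance from basement membrane exposes displacement.
2. Above all, reduce substrate through 500, 50, 40, 20 and 10 µM, because excess radicals probably overwhelm nearby targets. Hold incubation at 30 minutes and reaction at 60 seconds with 1 mM peroxide. Alternatively, react for 15 seconds.
3. Compute R = (lateral intensity − background) / (matrix intensity − background) per cell. High R, matching peaks and dependable signal identify usable conditions.
4. Test suspected matrix staining with 0.05% collagenase for 30 minutes after labelling and fixation. It should vanish.
5. Titrate again for whole ovaries, which may need 40–80 µM, and for any new compartment, because doses transfer poorly.
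6. Image the final preparation before proteomics, since these amounts have only limited imaging support.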